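A gene editor who sees that a repair template matches DNA far from the cut may dismiss the design as hopeless. In the malaria parasite Plasmodium knowlesi, such designs work far better than other organisms suggest, probably because cut cells have little alternative to using the template.

Misplaced confidence is equally possible. A program that finds membrane-spanning helices well across assorted proteins may miscount them in much of one family, for reasons not established. In each case, performance was forecast from a different population.

**Worked case.**

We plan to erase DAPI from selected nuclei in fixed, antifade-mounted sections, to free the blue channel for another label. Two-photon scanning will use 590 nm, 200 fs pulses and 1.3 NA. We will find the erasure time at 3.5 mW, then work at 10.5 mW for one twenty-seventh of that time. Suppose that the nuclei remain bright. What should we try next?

The shortened exposure is itself a forecast from another population, and will err towards that population's behaviour. Dyes with cubic bleaching correspond to the assorted proteins, and DAPI to the single family. Leftover brightness could be mistaken for an unbleachable pool of dye, and a workable method abandoned.

DAPI's own behaviour has to be measured. The little evidence available gives a bleaching exponent above 1 but no higher than 2 in these conditions, with no known mechanism. Tripling power speeds fading only 3–9 times, so begin with exposures three to nine times longer than planned. Follow the whole decay on fresh nuclei at 10.5 mW, since its tail may be slow. Choose the time that reaches acceptable background, and inspect the erased nuclei for structural damage.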